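A response that starts early may be over before measurement begins. Zebrafish larvae regrow sensory hair cells after a day of antibiotic damage, yet a DNA replication label added afterwards can show no extra division. The precursors probably copied their DNA during the exposure.

Cultured macrophages set a similar trap. Inflammatory ones release their distinguishing cytokines mostly on the first day. Replace that medium, collect the next batch, and different subtypes seem to have the same influence on how fibroblasts contract collagen.

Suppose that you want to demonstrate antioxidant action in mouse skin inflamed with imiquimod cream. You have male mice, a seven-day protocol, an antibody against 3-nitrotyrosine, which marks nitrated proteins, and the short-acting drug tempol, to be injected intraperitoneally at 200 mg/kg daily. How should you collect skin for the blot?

Each injection starts a brief episode, and brief episodes are easily missed by late observers. The fall in nitration is your burst of division or secretion, probably ending as the drug clears and inflamed tissue replaces its nitrated proteins. Wait until tomorrow and you would wrongly report failure.

Skin keeps no lasting record of tempol in this marker: the signal falls within half an hour and returns to diseased levels by 24 hours, even as the animals benefit. Measure skin thickness first, give a final dose of tempol or vehicle, and euthanize each mouse 30 minutes later. Freeze the skin straight away, and report the interval with the result.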